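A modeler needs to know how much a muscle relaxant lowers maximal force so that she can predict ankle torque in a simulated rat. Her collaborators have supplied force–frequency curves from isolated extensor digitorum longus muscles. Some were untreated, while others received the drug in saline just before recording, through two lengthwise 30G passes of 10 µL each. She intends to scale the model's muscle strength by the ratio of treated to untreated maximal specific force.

That ratio would credit the drug with damage done by the needle, making the predicted torque too low.

Let U be untreated maximal specific force. Puncture leaves a fraction p, fluid leaves a fraction v of the remainder, and the drug leaves a further fraction d. Needle-only force is then N = Up, saline force is S = Upv, and treated force is T = Upvd. Her ratio T/U equals pvd, whereas the model requires d = T/S.

The shortcut works only if pv is near one. For 20 µL of saline, v is about one. Needle area suggests that p is too, but p is nearer 0.7. One untested explanation is that a lengthwise track crosses and disables many short, oblique fibers. An inactive drug would thus appear to inhibit by about 30%.

Provisionally, she can use d ≈ T/(0.7U). Since evidence for 0.7 is sparse, she should request concurrent untreated, needle-only, saline and drug groups, with matched timing and needle paths, and calculate T/S at 100–200 Hz. She should not apply 0.7 across the whole curve, because the puncture deficit appears mainly at high frequencies.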